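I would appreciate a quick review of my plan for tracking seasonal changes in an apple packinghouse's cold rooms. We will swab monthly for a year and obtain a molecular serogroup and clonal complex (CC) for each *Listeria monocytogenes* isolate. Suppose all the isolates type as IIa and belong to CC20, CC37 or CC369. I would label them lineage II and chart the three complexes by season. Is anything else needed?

A hurried conversion from serogroup to lineage can count lineage III isolates as lineage I, but that error involves a IIb call. It happens because some lineage III strains carry the IIb marker, ORF2819. Your supposed collection is entirely IIa, for which the lineage II reading holds in apple packinghouses. CC20, CC37 and CC369 are also all lineage II complexes, so your two kinds of typing agree.

You can proceed as you intended.

1. Record the date, room, serogroup and clonal complex for every isolate, and enter lineage II.
2. For each season, divide the number of isolates in each complex by the total number typed.
3. Show the numbers of swabs and positive swabs alongside those shares, so that readers can see when a percentage rests on very few isolates.
4. Keep sampling sites and effort consistent across months to make the seasons comparable.

There is no need to buy additional sequencing or build a tree to establish these lineages. Report the collection as lineage II and chart the seasonal changes by clonal complex.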